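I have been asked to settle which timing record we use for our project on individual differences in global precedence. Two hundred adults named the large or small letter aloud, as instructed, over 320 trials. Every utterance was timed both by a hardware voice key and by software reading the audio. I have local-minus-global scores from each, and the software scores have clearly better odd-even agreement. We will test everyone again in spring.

These scores arise from lasting bias, the day's state and measurement noise. If I were comparing directed naming with undirected matching, the lasting share could differ enough for odd-even agreement to pick the wrong winner. But both my records time the very same utterances. The underlying bias and its stability are shared, leaving timing error as the difference.

I will therefore use the software scores and report 2h/(1+h), with h the odd-even correlation. Spring retest may be modest for either record, as usual with directed tasks, but that does not change my choice.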